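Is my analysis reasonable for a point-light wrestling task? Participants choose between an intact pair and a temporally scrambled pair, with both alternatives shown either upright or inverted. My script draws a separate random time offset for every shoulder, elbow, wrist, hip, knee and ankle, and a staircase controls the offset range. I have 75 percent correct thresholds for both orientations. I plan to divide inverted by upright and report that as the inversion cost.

Each joint gets its own offset in your script, so your foils already break the timing inside limbs. Scrambling can hide an inversion cost when whole limbs are shifted as units, probably because the foil still looks human. That does not apply to your stimuli, and you can proceed as planned. Divide each participant's inverted threshold by their upright threshold, then summarize the ratios with a confidence interval. A ratio reliably above one supports the usual reading that the task engages biological motion processing.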